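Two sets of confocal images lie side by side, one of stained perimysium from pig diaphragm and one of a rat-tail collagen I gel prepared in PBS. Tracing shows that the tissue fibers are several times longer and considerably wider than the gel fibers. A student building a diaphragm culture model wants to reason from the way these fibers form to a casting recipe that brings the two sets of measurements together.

Traced fibers are assemblies of collagen molecules. Uncrowded assembly gives the finest, while polymers that exclude substantial volume favor bundling, more than gelation at 4 °C does.

Each polyethylene glycol coil occupies 4πR³/3. Multiplying by coils per volume gives fractional occupancy 2.52cR³/M, with concentration c in mg/mL, radius R in nm and M in g/mol. Setting occupancy to 100% for 8 kDa, assuming 2.5 nm, gives about 200 mg/mL. Gel with this at 37 °C for perimysium-like bundles.

Equal occupancy with larger coils yields shorter, thinner fibers, possibly through viscosity. These trends have thin support, so verify them by imaging.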